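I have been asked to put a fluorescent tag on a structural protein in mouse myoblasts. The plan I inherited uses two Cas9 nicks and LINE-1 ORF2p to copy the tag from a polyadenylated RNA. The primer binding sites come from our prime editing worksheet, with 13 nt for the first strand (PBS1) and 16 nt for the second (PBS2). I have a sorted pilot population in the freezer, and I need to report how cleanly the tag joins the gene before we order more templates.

Each junction forms when a genomic flap primes synthesis. I would like to assume that annealing fixes the starting point, but ORF2p favors poly(A) and extends mismatched primers. The first flap can apparently start on the tail even if it is not T-rich. Such cells can still glow, so perhaps half my PBS1 reads will be faulty while PBS2 looks nearly perfect.

My most useful change is therefore to order both sites at about 30 nt. I can hope for roughly 80% clean PBS1 reads at a similar insertion rate. Going to 50 nt risks losing efficiency.

I will sequence each junction separately in independent experiments and divide its indel-free reads by all its quality-passing reads. My gel cuts and analysis windows must retain insertions of tens of bases and deletions of 40–80 bp. Extra sequence matching the RNA between PBS1 and the tail will suggest tail priming, and I will tally deletions separately.

These expectations rest on thin evidence from human cells, so I will compare both junctions and insertion rate against the pilot design, then confirm the whole tag with long reads.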